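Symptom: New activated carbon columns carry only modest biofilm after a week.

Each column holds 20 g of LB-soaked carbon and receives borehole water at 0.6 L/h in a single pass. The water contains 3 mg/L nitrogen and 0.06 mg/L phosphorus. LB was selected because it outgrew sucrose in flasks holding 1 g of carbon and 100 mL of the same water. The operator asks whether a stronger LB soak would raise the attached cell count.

The telling detail is that each gram met 0.1 L of water in the flask but meets nearly 6 L during eight days in the column. The flask rewarded LB for containing minerals that the column supplies anyway.

Diagnosis: Calculate concentration × flow × time ÷ dry mass. The column delivers about 17 mg nitrogen and 0.35 mg phosphorus per gram, against approximate needs of 1.2 mg and 0.26 mg per 10 mg substrate carbon. The flask offered only 0.3 mg and 0.006 mg.

Remedy: Change to sucrose, which remains adsorbed under flow and can yield several times more attached cells. Shake 20 g of fresh carbon in 1 L of sterile 0.48 g/L sucrose for 24 hours. Confirm uptake from dissolved organic carbon, rinse briefly, repack and keep the same flow.

Verification: Around day eight, compare flow cytometry counts per dry gram with LB-loaded and unloaded columns, using identical sonication. This check matters because the evidence covers only one groundwater. A later decline is normal, and the advantage disappears by about two months.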